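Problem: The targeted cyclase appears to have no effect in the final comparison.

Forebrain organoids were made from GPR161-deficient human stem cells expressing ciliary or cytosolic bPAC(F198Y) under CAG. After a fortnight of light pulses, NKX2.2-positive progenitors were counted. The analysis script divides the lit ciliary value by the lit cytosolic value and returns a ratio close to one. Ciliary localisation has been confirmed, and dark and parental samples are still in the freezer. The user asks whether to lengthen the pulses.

Likely cause: The denominator is probably rescued too. Under strong expression and chronic illumination, cytosolic bPAC can suppress ventral fate in this mutant, as ciliary bPAC and forskolin do. Two effective treatments can give a ratio near one.

Remedy: Leave the pulses alone for now, since lengthening them towards 500 ms can harm viability.

1. Stain the stored samples, and check the parent for any effect of light itself.
2. Calculate the dark ventral fraction minus the lit fraction separately for each construct. A drop in both lines, beyond any in the parent, indicates that both cyclases worked.
3. Compare those drops with a construct-by-light interaction and report its confidence interval. A non-significant difference does not establish equal potency.
4. In the next batch, give the parent continuous 500 nM forskolin. If that rescues, plan for cytosolic rescue as well.

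Support for this pattern in organoids is narrow, and gentler stimulation might still separate the compartments. Accept the cytosolic line as a negative control only after demonstrating that at your own dose and duration.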